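Is the strongest treatment the safest choice? In making porous plastic microparticles, an oily polymer solution is stirred into water. Too little oil gives tiny pores, but so does too much, possibly because the droplets then set slowly and lose their pore-forming material.

In testing bacteria for ultraviolet-induced mutation, a high dose can reveal almost nothing where a low dose reveals plenty. Probably too few cells survive, and regrowth disguises the loss. Both responses rise and then fall, so one high setting says little about the best attainable.

**Exercise**

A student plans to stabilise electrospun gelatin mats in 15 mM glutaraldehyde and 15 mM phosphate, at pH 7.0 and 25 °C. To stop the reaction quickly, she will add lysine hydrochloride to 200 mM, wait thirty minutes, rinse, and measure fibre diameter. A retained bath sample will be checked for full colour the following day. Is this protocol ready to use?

**Solution**

The plan relies on a single high setting, which may lie past the point where side effects overtake gains. Lysine corresponds to the oil or the light, and its accompanying salt is the probable side effect. The next-day check, like regrowth, hides the shortfall. She would credit the quench with a speed that she had never measured.

The protocol needs a pilot. Under these conditions colour forms most rapidly near 50 mM, and 200 mM is slower than 20 mM, although 100–200 mM eventually reach one endpoint. She should test 20, 50, 100, 150 and 200 mM, and probe the salt effect with 50 mM plus 150 mM NaCl. She should divide each thirty-minute absorbance at 437 nm by the shared 24-hour endpoint, choose the highest ratio, and verify that the washed fibres stop changing.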